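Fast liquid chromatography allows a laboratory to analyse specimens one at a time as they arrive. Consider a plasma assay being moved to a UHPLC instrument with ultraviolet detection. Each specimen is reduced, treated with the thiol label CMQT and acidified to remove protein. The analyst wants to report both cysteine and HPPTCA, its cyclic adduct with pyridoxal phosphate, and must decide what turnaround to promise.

A faster separation cannot shorten the labelling chemistry. HPPTCA reacts with the remaining CMQT slowly, after acidification, so immediate injection shows little of it even though cysteine is already fully labelled. Let specimens and calibrators stand in the acid, with their excess reagent, for five hours at room temperature before spinning and injecting. The HPPTCA peak climbs during this interval and then persists for at least 48 hours, while cysteine hardly moves. These times derive from one laboratory, so verify them with hourly and next-day injections before promising a turnaround.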